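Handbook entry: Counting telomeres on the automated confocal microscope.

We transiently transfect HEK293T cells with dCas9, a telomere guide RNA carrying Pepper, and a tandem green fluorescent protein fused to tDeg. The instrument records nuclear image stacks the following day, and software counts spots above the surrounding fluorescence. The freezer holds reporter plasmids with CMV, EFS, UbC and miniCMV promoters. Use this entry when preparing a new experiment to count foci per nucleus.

1. Start with UbC and compare miniCMV. Free reporter must be destroyed about as fast as it is made, or its haze hides spots. EFS is weaker than CMV but can still exceed that limit.

2. Include wells with a Pepper-free guide for each promoter, because only these reveal aptamer-independent background. Keep guide expression comparable and image at the planned time with fixed settings.

3. Check switching by cytometry with circular Pepper. Divide mean fluorescence with aptamer by that without, recording any autofluorescence subtraction because it raises the ratio. Anticipate around tenfold for UbC, sixfold for miniCMV and only twofold for EFS. Support for these figures is narrow, so trust your own wells.

4. Keep the highest ratio with nearly dark controls and detectable spots. Expression can also be too low.

5. If spots are faint, brighten each molecule, for example with a twelve-unit split-GFP design. A stronger promoter risks restoring the haze.

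6. Add an N-terminal nuclear localization signal, which preserves switching and helps reveal more foci.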